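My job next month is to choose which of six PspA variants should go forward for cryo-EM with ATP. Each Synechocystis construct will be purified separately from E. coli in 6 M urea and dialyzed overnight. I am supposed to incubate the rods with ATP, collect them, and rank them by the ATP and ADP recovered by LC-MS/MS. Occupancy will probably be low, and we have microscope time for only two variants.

The shortlist is only useful if the peaks reflect the ATP I add. Refolded PspA can show ATP and ADP traces without any addition, and six separate preparations might start at six different levels. An ATP-only blank would miss that, and I could end up booking the microscope for the highest background.

I will therefore request enough of every batch to extract it untreated. First I'll run two amounts in replicate, plus buffer, using fresh reagents and injecting after a clean solvent blank, ahead of anything containing added ATP. Spiking afterward will tell me whether I can detect traces or need more sensitivity. Signal that beats the blanks and tracks protein amount belongs to the preparation. Dirty blanks mean cleaning and repeating, including any among the buffer blanks I'll extract and inject between treated samples.

Where background could shift the order, I'll try subtracting a matched incubation without ATP, per mole of protein. That misses exchange at occupied sites, so I won't call a variant with no gain a nonbinder. I'll nominate the two with the largest reproducible net gains.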